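A gene missing after a genome is sorted into parental copies is easily read as a deletion. However, the program FALCON-Phase discards sequence ends that fail to align, probably where the copies differ structurally, so the gene may simply have been clipped off.

Similarly, a soil's mineral fraction can look poor in carbon because rinsing out the separating salt removes organic matter, probably by dispersing and dissolving it. Losses differ between soils. Both procedures filter the evidence unevenly before anyone measures it.

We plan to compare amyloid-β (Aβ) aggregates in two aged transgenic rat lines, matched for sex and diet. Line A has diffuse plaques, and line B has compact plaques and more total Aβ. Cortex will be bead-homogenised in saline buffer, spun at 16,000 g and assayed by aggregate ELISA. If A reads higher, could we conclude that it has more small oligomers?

Match the parts as follows.

| Case | Selecting step | Preferentially lost |
|---|---|---|
| Genome | Trimming | Unaligned ends |
| Soil | Rinsing | Easily mobilised carbon |
| Rat cortex | Spinning | Compact cores, presumably |

Line B may lose more to the pellet while A keeps large fragments, which would be mistaken for oligomers.

The conclusion is therefore unsupported. In aged mice, loose deposits can accompany the highest 16,000 g signal and the lowest 100,000 g signal, probably because homogenisation releases plaque material that only the harder spin removes. Rats need their own check, and here it calls for an extra separation. Split each supernatant, spin one part at 100,000 g and assay both in dilution series. If A's lead disappears, attribute it to sedimentable aggregates. Report plaque type and spin force with either ranking, and use both when choosing a source line.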